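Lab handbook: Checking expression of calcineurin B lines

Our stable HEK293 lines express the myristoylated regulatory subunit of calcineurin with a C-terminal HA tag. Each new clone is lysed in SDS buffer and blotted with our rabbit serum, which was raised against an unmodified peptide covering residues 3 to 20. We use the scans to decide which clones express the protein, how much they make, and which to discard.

Do not discard a clone on this blot alone. Expect that myristoylated protein may give a much weaker band, or none. Omitting Gly2 from the immunogen, using a polyclonal serum and boiling in SDS do not guarantee detection. The antibodies may favor one epitope that the nearby fatty acid hides, although this mechanism is untested.

1. Prepare modified and unmodified standards, so that you can compare the forms directly. Ideally, express the same construct in bacteria with and without N-myristoyltransferase. In HEK293 cells, use G2A as the unmodified control.
2. Confirm modification by a 210 Da increase in intact mass or by tritiated myristate labeling. Prefer mass, because it also reveals leftover unmodified protein.
3. Blot dilutions of both standards with the serum and with anti-HA. A total-protein stain can replace anti-HA for purified material. Strong reference signal with weak serum signal indicates masking rather than poor loading or transfer.
4. If a construct has nearby cysteines that can be palmitoylated, test cysteine mutants with and without G2A. G2A usually removes both lipids, so their effects must be separated from each other and from the substitution.
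5. Within the linear range, divide serum signal by HA signal to cancel protein amount, then normalize to the unmodified standard. Call the result r for the fully myristoylated standard and R for a sample.
6. If r is near one, use the serum for total protein. If it is near zero, rank clones by HA, because the serum reports only unmodified protein.
7. If needed, estimate the unmodified fraction as (R − r)/(1 − r). Check this with known mixtures, since it assumes that signals add linearly.

Never infer myristoylation from a blank lane without a positive HA signal. The evidence behind this precaution is limited to one antiserum, and ours may recognize both forms.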